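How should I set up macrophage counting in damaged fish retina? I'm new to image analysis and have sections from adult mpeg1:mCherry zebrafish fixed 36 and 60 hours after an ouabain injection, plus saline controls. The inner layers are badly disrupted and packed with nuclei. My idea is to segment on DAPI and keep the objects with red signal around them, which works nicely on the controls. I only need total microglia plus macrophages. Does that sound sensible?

Change the marker before tuning the segmentation. This soon after ouabain, plenty of macrophage-like cells show no mCherry, perhaps because recruits switch it on slowly or activated cells turn it down. Your filter would discard them while performing perfectly on controls.

Immunostain for L-plastin in green or far-red, and keep every intact nucleus enclosed by that signal. Don't add mCherry as a second requirement, and reject swallowed pyknotic nuclei. Score the inner retina in three or four non-adjacent sections per fish, then divide by the length of the outer nuclear layer's base in µm and multiply by 100.

Because L-plastin is a general leukocyte marker, run Mpx and H&E on adjacent sections at both times. If neutrophils are scarce and most cells have irregular outlines, vacuoles and ingested debris, your total approximates microglia plus macrophages. If not, subtract neutrophils or call it total leukocytes.

The evidence here is limited, so measure your own missed fraction as 1 − (double-positive / L-plastin-positive cells). Don't assume an anti-mCherry antibody fixes it, as that is untested.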